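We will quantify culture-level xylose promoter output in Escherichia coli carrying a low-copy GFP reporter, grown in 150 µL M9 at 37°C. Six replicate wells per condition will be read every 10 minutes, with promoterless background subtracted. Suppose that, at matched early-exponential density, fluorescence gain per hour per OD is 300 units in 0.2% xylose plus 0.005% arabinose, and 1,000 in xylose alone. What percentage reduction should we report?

Your two rates are already background-subtracted, normalised to OD and taken at matched density, so the comparison is 300/1,000, or 0.30. What needs checking is how long the mixed-sugar condition lasts.

Arabinose at 0.005% is 0.05 g/L, about 0.33 mM or 7.5 µg per well, against 300 µg of xylose. At a rough yield of 0.4 to 0.5 g of dry cells per gram, it supports about 0.02 g/L of biomass. That is an OD600 increase of roughly 0.05 to 0.07 in a 1 cm cuvette, and about half that as an uncorrected plate reading. E. coli uses arabinose in preference to xylose, so a culture starting at a cuvette OD of 0.01 could exhaust it in roughly three doublings, or three to four hours, while the xylose supports far more growth. Depletion could therefore fall within early exponential phase, after which repression should ease. This could substantially shrink a reduction calculated from an endpoint or the whole run, but it does not alter the rates you measured in your stated window.

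GFP maturation also delays the signal, by roughly ten minutes to an hour depending on the variant. That matters for timing the recovery, but with the same reporter in both conditions it largely cancels when the rates are steady. Your ten-minute readings should show whether the mixed-sugar rate is stable or already climbing.

Report a 70% reduction in culture-level reporter output, calculated as (1,000 − 300)/1,000, relative to xylose alone. State the OD and time window, and describe 0.005% as the starting arabinose concentration, since the figure applies to that window and need not hold later in growth.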